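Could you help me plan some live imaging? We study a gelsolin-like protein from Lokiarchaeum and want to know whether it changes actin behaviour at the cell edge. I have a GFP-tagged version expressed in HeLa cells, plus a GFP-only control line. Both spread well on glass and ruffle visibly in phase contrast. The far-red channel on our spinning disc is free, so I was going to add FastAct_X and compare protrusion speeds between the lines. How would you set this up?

The filaments you will be staining are human actin, since only the regulator comes from an archaeon. Probe choice needs rethinking when the actin itself is Asgard, as in living Lokiarchaeum, where FastAct_X labels poorly and the original FastAct works. That ranking does not extend to HeLa cells, so your choice is reasonable.

Start by seeding both lines at equal density. Stain according to the manufacturer's directions for mammalian cultures, titrating on the control line until you have the least dye that outlines the ruffles. Apply that same dose and timing to both lines.

Record at 37 °C every few seconds with low laser power. Take a GFP image of each cell so that you can relate its behaviour to expression level. Include the customary solvent-only dishes in phase contrast to confirm that labelling leaves edge movement intact in both lines.

Then draw kymographs perpendicular to the edge, calculate advance divided by time, and compare the lines across independently prepared dishes.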